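To measure a thin polymer film's viscosity, you can watch a tiny step in its surface level out. On a slippery coating, sliding speeds this up. Fix sliding at zero for a long-chain polymer and you can get a convincing curve with far too low a viscosity. An excluded process hides inside a fitted one, and separating them takes a second film on a nonslip surface.

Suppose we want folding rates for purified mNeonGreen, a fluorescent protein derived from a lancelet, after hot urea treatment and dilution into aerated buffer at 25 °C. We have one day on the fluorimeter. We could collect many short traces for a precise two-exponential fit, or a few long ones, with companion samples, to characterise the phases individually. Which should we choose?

The first option settles the model in advance, and repetition can't remove an error built into the model. Chromophore maturation could be our sliding, and the slow folding rate our viscosity. Since this hidden process is slow, we would underestimate how quickly the protein folds.

Purified GFP can show such a phase without being deliberately reduced, probably from immature molecules, giving 10–20% of recovery at about 0.02 per minute. We can't assume those numbers for mNeonGreen, so choose the long traces. Denature the companions with 5 mM dithionite and see whether dilution gives a measurable reoxidation rate. Record for five of its half-times, and try a free third exponential on the unreduced traces. If maturation lies close to slow folding, fix its measured rate and treat the amplitudes as uncertain. If a distinct third phase matches reoxidation, exclude it from the folding fractions.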